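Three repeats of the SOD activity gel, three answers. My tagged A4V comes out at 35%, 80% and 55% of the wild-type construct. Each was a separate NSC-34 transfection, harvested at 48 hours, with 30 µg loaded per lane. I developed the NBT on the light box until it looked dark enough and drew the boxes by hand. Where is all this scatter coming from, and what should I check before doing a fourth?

My best bet is transfection efficiency. Loading 30 µg equalizes total protein, but the amount of tagged SOD1 can easily vary twofold between transfections. A4V is also unstable, so your percentages mix abundance with activity. Divide activity by tag signal, using an anti-tag western or, for a fluorescent tag, a scan before staining.

Next comes the stain. Clearing saturates, so an overloaded wild-type band flatters A4V, and developing by eye changes the contrast each time. Fix the light box position and exposure, starting around 15 minutes, and use fresh riboflavin and TEMED. Hand-drawn boxes add further noise, so use identical rectangles with local background subtraction. If your tag is EGFP, they may also catch varying amounts of mouse SOD1, which runs very close to that fusion on 7.5% Tris-glycine gels.

Before transfecting again, run all three leftover lysate pairs on one gel alongside 5, 10, 20 and 40 µg of one wild-type lysate. Read activity from that curve and measure the tag in each sample. If the ratios converge simply by sharing a gel, staining or boxing was responsible. If they converge only after tag correction, it was expression. Add an untransfected lane, and if it clears at the fusion's position, adjust the gel percentage or use tdTomato, which separates better. Where resolved, the endogenous mouse SOD1 band makes a handy check on your old images, since it should be roughly constant within each gel.

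If scatter survives these corrections, suspect variable copper loading or sample handling. Match confluence and serum lot, and run the fourth with fresh, cold lysates from duplicate wells.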